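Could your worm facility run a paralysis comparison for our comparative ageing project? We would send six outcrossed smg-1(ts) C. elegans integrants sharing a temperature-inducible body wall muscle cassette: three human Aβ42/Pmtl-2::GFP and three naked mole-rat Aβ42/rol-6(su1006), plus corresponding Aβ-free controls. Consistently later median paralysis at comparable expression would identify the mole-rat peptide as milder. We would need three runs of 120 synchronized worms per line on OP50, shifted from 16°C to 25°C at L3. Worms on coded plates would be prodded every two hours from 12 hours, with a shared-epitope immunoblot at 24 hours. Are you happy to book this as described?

Three outcrossed integrants per peptide guard against insertion effects and background mutations, while the shared cassette and temperature shift keep induction consistent. A shared-epitope blot allows expression to be compared without favouring either sequence, and three runs of 120 worms per line should resolve a useful difference in timing. However, every human Aβ line carries Pmtl-2::GFP and every mole-rat line carries rol-6(su1006). Peptide and marker always change together, so replication would reproduce a marker effect as faithfully as a peptide effect.

That matters because the endpoint is movement. Intestinal GFP should have little direct effect on locomotion, whereas rol-6(su1006) alters a cuticle collagen, twisting the body and its attached muscles so that the animal rolls. A weakening roller may meet the paralysis criterion earlier or later than an equally damaged worm that crawls normally. The size and direction of that bias are unknown, so it could either create the appearance of a milder peptide or conceal one. Rolling also reveals the marker group to the scorer, whatever code is on the plate.

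The Aβ-free controls would show whether either marker causes paralysis by itself. They will probably keep moving throughout the assay, however, leaving no median to subtract and no measure of how rolling changes the onset of paralysis once Aβ is damaging the muscle. Comparable expression on the immunoblot cannot settle that either. Consistently later paralysis in the mole-rat lines would still have two explanations.

We would therefore hold the booking until the markers match. Please remake the mole-rat lines with Pmtl-2::GFP, again as three independent, outcrossed integrants in the smg-1(ts) background. This takes time, but it lets you keep the human lines and their GFP control, and it makes the plate coding effective. Once those strains are ready, we can run the comparison with the worm numbers, temperature shift, scoring schedule and immunoblot you propose.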